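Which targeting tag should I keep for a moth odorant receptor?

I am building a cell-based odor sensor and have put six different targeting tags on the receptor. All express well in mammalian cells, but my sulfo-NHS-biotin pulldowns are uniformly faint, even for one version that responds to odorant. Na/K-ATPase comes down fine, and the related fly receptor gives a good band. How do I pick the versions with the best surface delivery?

Most people would first add reagent or load more eluate. However, the band reflects both surface abundance and labeling efficiency, and neither adjustment exposes hidden lysines. Na/K-ATPase and the fly receptor only show that those proteins can be labeled. Lipid-tagged mouse TMC1 labels poorly at the surface although its human counterpart labels well. Lysine accessibility is the suspected, unproven reason.

Start with a predicted structure of your exact moth construct. Cross off extracellular lysines that are buried, near the membrane or salt-bridged. Keep biotinylation only if some remain, your tags leave them undisturbed, and a known surface version labels well above an ER-retained control. Your faint but responsive version already casts doubt on that. If the check fails, proceed as follows.

1. Coexpress every version with EGFP-CAAX to mark the plasma membrane. Include surface-targeted and ER-retained forms of the parent.
2. Detect the receptor with C-terminal mCherry. Antibody staining after permeabilization is an alternative if validated on those controls.
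3. Collect confocal sections with clear cell edges. Choose cells blind, and hold acquisition and thresholding rules constant.
4. Compute each cell's thresholded Manders coefficient: sum the EGFP intensity in pixels where both channels exceed threshold, then divide by all above-threshold EGFP intensity.
5. Rank by means across independent transfections. Set sample size from the controls' spread, and call differences within replicate variation ties.
6. Isolate plasma membranes from the leaders and blot them, normalizing to Na/K-ATPase. Include the retained control and probe an ER marker, since contaminating organelles contribute signal.

Keep a version when imaging and fractionation agree, however faint its pulldown. Colocalization separates large differences, but fine ranking is unvalidated, so check that your own controls separate clearly. Overlap also cannot prove insertion, and abundance alone does not determine function, so test the finalists with odorant.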